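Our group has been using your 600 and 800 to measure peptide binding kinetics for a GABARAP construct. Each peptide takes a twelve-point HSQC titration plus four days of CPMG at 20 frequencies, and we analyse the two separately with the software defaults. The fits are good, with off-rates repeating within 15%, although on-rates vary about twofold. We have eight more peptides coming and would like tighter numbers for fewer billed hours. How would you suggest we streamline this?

I'd shorten the CPMG and put the effort into concentrations and a combined analysis. The on-rate usually comes from koff/Kd, so twofold scatter with reproducible off-rates points to Kd or the free peptide concentration, which more dispersion data won't fix.

Measure each peptide stock by quantitative NMR, or by A280 if it contains Trp or Tyr, since weighed amounts are unreliable. Also compare Kd with your protein concentration. If it is more than about tenfold lower, the titration barely defines it, so use less protein or get Kd by ITC in the same buffer and at the same temperature.

Cut the titration to about eight points, including several around 1:1 and one near saturation, and fit the full 2D lineshapes in TITAN, which gives Kd and koff together. Keep acquisition and processing identical throughout.

Where you still need CPMG, use one sample about 5 to 10% bound, with 10 to 12 frequencies and two or three repeats. Fit all residues globally, constraining the shift differences and Kd from the titration. That should take about a day on the 600, leaving the 800 for ambiguous cases. For off-rates of a few per second, use ZZ exchange at half saturation instead.

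Default CPMG fits usually assume equal free and bound R2. Exchange between bound conformations can break this, inflating Kd despite a good fit. If your CPMG Kd clearly exceeds the titration value and peaks stay weak near saturation, fix the bound population from the titration Kd, float the bound R2 using both fields, and report koff from both models.

Before booking, thin out an existing dataset and refit it this way. If lineshapes alone reproduce your off-rates, you can skip CPMG for similar peptides.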